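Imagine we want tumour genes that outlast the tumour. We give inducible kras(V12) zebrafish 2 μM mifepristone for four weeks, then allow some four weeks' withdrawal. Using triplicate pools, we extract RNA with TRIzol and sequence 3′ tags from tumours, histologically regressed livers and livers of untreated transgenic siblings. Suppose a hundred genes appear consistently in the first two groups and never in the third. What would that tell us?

Let's start with what the first two groups share besides a tumour, which is mifepristone. Could it still be there? Our 2 μM is about 0.9 mg per litre, and this lipophilic drug will concentrate in fish. With a rough half-life of one or two days, four weeks gives 14 to 28 halvings, a fall of at least ten thousandfold. We would need a half-life nearer a week to retain several percent. Continued induction is therefore unlikely, and we can check the transgene's own tags. Lasting effects of steroid receptor blockade are possible, but they are a less natural source of a hundred newly detectable genes than a liver that has grown and dismantled a tumour.

Next, we ask where sequencing runs out. At an illustrative ten million tags, a transcript at 0.1 per million averages one read, so zero need not mean off. Could luck produce our pattern? At comparable depths, the chance of six detections and three misses peaks at about 0.3% per gene. Roughly three thousand borderline genes would give us ten at most on average, well short of a hundred.

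Finally, we ask which cells supply the RNA. Most messages turn over in hours to days, so after four weeks we are seeing continuing transcription. But a gene at 100 per million in cells supplying 1% of the RNA still gives ten reads. A few surviving tumour cells, or lingering immune and stromal cells, could readily do that in a histologically regressed liver. This limits our interpretation, although those genes would still have outlasted the visible tumour.

So we would have a credible list of tumour-associated genes that remain elevated four weeks after withdrawal, most likely reflecting the tumour and its repair. We would not have shown permanence or memory within hepatocytes. We would follow up the strongest by in situ staining, and in non-transgenic fish given the same exposure and withdrawal to remove any drug responders.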